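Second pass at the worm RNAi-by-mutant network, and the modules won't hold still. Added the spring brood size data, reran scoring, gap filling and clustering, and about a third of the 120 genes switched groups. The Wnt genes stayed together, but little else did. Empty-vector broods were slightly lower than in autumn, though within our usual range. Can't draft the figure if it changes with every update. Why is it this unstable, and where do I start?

My best bet is that most of those module boundaries were never well supported. Brood size is noisy, and clustering assigns every gene to a group even when its profile is nearly flat. Genes with strong, shared profiles, as your Wnt genes probably have, stay together while the rest move with small changes. Gap filling can amplify this, since new measurements also alter the estimated cells. A seasonal batch effect comes third, given your controls, although normal empty-vector broods don't show that the RNAi was equally potent.

Start with the autumn data alone. Resample the replicate plates and rerun the whole pipeline about 200 times, recording how often each pair of genes lands together. Compare partners, because cluster numbers are arbitrary, and fix the seed for any random clustering step. If autumn alone reshuffles about as much as the update did, noise is enough to explain it.

Next, cluster the old and updated data without gap filling, using correlations over shared measurements and leaving out genes with little overlap. If agreement improves for the same genes, drop the filling. Then plot spring against autumn scores for any pairs measured in both. An offset or a clear difference in spread points to batch, as does clustering by season of measurement. In that case, score each batch against its own controls, using log brood size with a small constant for sterile animals, before combining them. If the seasons share no pairs, repeat about twenty spanning the score range.

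For the figure, draw the co-clustering frequencies from resampling the combined data. Call groups that hold together in roughly 80% of runs modules, and leave the other genes unassigned. You can draft the Wnt panel now. If nothing else survives, show the strongest reproducible individual interactions beside it, and spend your next counts on replicating borderline genes rather than adding new ones.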